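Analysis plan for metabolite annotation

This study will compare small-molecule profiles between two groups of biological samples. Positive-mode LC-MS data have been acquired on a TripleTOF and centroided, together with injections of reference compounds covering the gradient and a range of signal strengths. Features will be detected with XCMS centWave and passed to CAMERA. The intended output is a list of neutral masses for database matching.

We will first disable centWave's prefilter by setting `prefilter = c(0, 0)`. The default, `c(3, 100)`, can retain protonated molecules yet eliminate most of the weaker related ions that CAMERA requires for mass inference.

Settings will therefore be scored on whether reference compounds keep the adducts and fragments verified in their raw spectra. We will adopt the strictest thresholds that preserve these ions, and apply peak-shape grouping only at cutoffs that keep them together. Because the benefit is not widely established, we will also compare correct mass assignments against a default run.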